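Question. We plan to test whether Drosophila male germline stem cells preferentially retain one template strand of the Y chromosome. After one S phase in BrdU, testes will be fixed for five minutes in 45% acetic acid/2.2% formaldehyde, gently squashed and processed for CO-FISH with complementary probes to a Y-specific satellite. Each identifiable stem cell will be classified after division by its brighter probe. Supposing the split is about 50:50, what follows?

Model answer. Signal from a homologous chromosome would normally be the first concern, but this satellite occurs only on the single Y. The weaker point is that a chemically active preparation precedes a step that must be strictly selective. Side reactions can create additional forms of the target, which the detector cannot tell from authentic ones. Thus certain ring compounds lose a methyl fragment during mass spectrometry despite having no methyl group, probably through rearrangement, and are wrongly called methylated.

In this experiment, a bound probe supposedly identifies the old strand, left behind when the BrdU strand is digested. Acid probably introduces breaks that let exonuclease III remove old strands too. Both probes could then bind in one cell, making the brighter color an unreliable guide. Haphazard misclassification would pull a real preference toward 50:50.

The result would therefore not establish random inheritance. The 45% fixative can cause BrdU-independent signal even within five minutes. Replace it with 13% acetic acid/4% formaldehyde for 4–5 minutes, made from 130 µL glacial acid, 250 µL 16% formaldehyde and 620 µL water. Because this recipe rests on experience with rDNA, confirm that fully processed, unlabeled testes give essentially no satellite signal before interpreting any ratio.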